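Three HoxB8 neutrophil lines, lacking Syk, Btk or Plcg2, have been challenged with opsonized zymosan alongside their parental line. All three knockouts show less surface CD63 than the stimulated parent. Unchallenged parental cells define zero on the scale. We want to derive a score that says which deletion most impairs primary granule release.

Measured CD63 sums resting signal, primary granule fusion and other vesicle traffic. These deletions can lower the first term, so subtract each line's own unchallenged value. The third term survives subtraction and varies by pathway. Limited evidence suggests that about half the staining can outlast a complete release block.

Isolating release therefore requires cargo. Measure supernatant myeloperoxidase with and without zymosan in every line, and rank by 100 × (1 − knockout increase / parental increase). Score CD63 likewise to see where it diverges.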